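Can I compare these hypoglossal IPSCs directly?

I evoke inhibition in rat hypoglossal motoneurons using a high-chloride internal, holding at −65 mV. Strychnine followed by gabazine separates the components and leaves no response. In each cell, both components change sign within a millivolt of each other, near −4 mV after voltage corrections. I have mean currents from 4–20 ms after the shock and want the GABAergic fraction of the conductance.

A quick division of currents would misstate the fraction if the components had different driving forces. That can happen because GABA-A and glycine IPSCs sometimes reverse 10–15 mV apart, well below calculated ECl, leaving one almost invisible at an ordinary holding potential. Reports are mixed, so the deciding evidence is where each reverses in your own cells.

You already have that evidence. Both reverse near −4 mV, giving about 61 mV of driving force. A one-millivolt mismatch changes their ratio by under 2%.

Go ahead with the ordinary calculation. Take the baseline-subtracted current in strychnine as I_GABA, and control minus that current as I_gly. The driving force cancels, so I_GABA/(I_GABA + I_gly) is the conductance fraction. Calculate it per motoneuron before summarizing, and make sure access stayed stable through the drugs.

Give the reversals, stimulus and averaging window in your methods. The result describes inhibition as seen from the soma, where distant synapses may be underrepresented.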